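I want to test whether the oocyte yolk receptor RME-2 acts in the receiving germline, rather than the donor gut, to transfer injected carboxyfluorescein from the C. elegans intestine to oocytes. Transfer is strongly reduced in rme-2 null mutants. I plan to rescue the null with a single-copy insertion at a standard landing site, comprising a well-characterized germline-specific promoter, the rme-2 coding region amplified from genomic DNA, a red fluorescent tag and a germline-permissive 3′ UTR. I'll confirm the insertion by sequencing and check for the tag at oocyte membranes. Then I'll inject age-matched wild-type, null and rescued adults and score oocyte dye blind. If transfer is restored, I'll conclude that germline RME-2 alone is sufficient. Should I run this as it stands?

Your conclusion needs the transgene to restore RME-2 in the germline while supplying none to the gut, so it is worth considering what each part might contribute.

The red tag could impair the receptor, and the insertion could be silenced, but either would cause a failed rescue rather than a misleading success. Red fluorescence is readily separated from carboxyfluorescein, particularly as you can locate the tag at the membrane. A single copy at a standard site avoids the overexpression and mosaicism of arrays, while age matching and blind scoring cover the main biases in the comparison. Germline-made receptor can pass into embryos, but it is very unlikely to persist at useful levels in the adult intestine.

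The promoter is well characterized, although its specificity was established with other sequences downstream. The 3′ UTR permits germline expression, which does not mean that it prevents somatic expression. That leaves the coding region. Because you are amplifying it from genomic DNA, it brings the native introns, and introns in C. elegans can contain enhancers or alternative promoters that act independently of the promoter you chose.

I don't know that the rme-2 introns do this, and the receptor's established expression in oocytes makes germline action the likelier answer. However, your experiment is meant to exclude the possibility that rme-2 also works in the gut. If it does, some sequence must drive that expression, and you may be carrying it into the rescue construct. Transfer could then be restored under either hypothesis.

Would your checks reveal this? Sequencing confirms what you built, and tag at oocyte membranes confirms that the receptor is present there. Neither shows that it is absent from the intestine. Even looking at the gut for red signal would be weak evidence, since a small amount of receptor could be lost against its autofluorescent granules.

I would therefore make one change before building the strain: use the rme-2 cDNA, with generic synthetic introns to support expression, in place of the genomic fragment. Check the resulting line for intestinal transgene RNA by single-molecule FISH against the tag sequence, then do the injections as planned. Restored transfer with no detectable gut expression would support your conclusion that germline RME-2 is sufficient.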